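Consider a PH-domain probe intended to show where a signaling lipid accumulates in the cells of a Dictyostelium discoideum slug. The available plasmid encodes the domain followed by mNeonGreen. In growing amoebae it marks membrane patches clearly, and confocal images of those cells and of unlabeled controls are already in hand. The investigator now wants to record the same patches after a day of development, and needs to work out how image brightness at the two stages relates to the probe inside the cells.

First rebuild the probe as mNeonGreen, linker, PH domain, stop codon, or as PH-Achilles if the domain's N-terminus must remain untagged. The reason follows from how brightness arises.

Write background-subtracted intensity approximately as I = g × b × p × f. Here g is optical efficiency, b is fluorophore brightness, p is the amount of probe made, and f is the fraction still fluorescent. When mNeonGreen's C-terminus is free, f can collapse during development, which images of growing cells cannot reveal.

Define retention as R = median slug intensity / median growing-cell intensity. Since b cancels, R is roughly the product of the fold changes in g, p and f.

A low R alone could therefore reflect thick tissue or a declining promoter. An Achilles fusion with identical vector, promoter and settings shares approximately those effects, so R / R(Achilles) estimates the relative survival of fluorescence. A value far below one implicates the fluorophore or its placement, without proving degradation.

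Evaluate this for both orientations, sampling both ends of about ten slugs each. Findings across laboratories are inconsistent, and reversal is known to help only Lifeact, so let your own ratios decide.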